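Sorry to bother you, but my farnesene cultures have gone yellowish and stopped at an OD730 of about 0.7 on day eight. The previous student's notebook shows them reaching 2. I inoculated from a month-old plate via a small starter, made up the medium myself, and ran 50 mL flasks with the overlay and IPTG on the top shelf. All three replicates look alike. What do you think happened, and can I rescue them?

My best bet is a medium error, probably too little nitrate, since yellowing after early growth suggests starvation. Check your recipe and stocks: BG-11 needs 1.5 g/L sodium nitrate, and phosphate or iron could also be short. Next likeliest is excess light or heat on the top shelf, followed by stress from early IPTG and overlay.

They're probably rescuable. Move them to about 30 to 50 µmol photons/m²/s at 30 °C. Add full-strength nitrate to one, resuspend another in a labmate's proven medium, and leave the third. Within three days, the first two regreening means nitrogen, only the second suggests another medium fault, and all three implicates the shelf.

For usable titers, restart from a fresh streak in proven medium, adding IPTG and overlay at about OD730 0.5.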